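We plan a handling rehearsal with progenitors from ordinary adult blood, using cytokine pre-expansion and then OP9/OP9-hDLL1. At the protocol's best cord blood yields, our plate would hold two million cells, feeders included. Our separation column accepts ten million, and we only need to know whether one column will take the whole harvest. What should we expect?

You are forecasting from a different cell source, which can mislead when the new cells need support that the recipe lacks. Non-mobilized progenitors may not expand in cytokines and can grow poorly on OP9, while direct plating with human marrow stromal cells and OP9-hDLL1 can yield around tenfold more. Findings are inconsistent across labs, so check that if you ever need a minimum yield.

Today's question concerns a maximum, though. Your optimistic estimate is already a fifth of capacity, and poor growth would only lower it. Expect the harvest to fit. Run the rehearsal as written, do your usual count, and load everything on one column.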